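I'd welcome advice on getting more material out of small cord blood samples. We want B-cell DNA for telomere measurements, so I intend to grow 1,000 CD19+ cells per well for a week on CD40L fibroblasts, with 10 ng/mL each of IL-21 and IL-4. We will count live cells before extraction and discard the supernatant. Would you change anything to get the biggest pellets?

I would drop the IL-4. Although it is often included to aid survival, it reduces viability and yield in healthy-donor blood B cells on CD40L feeders with IL-21, particularly on a high-CD40L clone. Its effect on cord blood cells is unsettled, so regard it as a possible cost. The reason to pay that cost is IgE, which you don't need. Seed about 4,000 feeders per well the day before, start your cells in 10 ng/mL IL-21 alone, renew half the medium with IL-21 on days 3 and 5, and extract on day 7.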